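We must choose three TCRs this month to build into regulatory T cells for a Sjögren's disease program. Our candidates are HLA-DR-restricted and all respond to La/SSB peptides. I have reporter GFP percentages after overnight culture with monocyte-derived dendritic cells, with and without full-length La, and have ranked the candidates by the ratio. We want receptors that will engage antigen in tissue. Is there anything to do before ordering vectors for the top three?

Hold the order until you have tested dendritic cells given no La with anti-HLA-DR versus isotype, both at 10 µg/mL. These cells express La themselves. A receptor that detects their own supply can have a high denominator and rank last, despite being just what you want.

Retain any candidate whose baseline drops with blockade beyond replicate noise. Then compare loaded minus unloaded GFP on the same donor's monocytes or PBMCs, again with blockade, because dependence on added La may still show there. Before advancing such a receptor, check for alloreactivity and cross-reactivity using other allele-matched donors and La knockdown.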